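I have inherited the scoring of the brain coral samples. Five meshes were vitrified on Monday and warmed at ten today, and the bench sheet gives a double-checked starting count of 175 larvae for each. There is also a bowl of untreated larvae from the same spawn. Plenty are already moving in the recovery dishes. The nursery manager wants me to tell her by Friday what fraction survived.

Above all, I need to compare swimmer volumes with that untreated bowl. Vitrified larvae can apparently split into convincing little swimmers, so even a correct 175 won't prevent double counting.

Tomorrow at ten I'll count only normally shaped bodies swimming forward, then photograph about 100 per group, unselected for size, with a micrometer. Half-length b and half-width c give me V = (4/3)πb²c. I'll send her swimmers/175 together with the ratio of median volumes. If volumes have dropped sharply, I'll label that fraction swimmer yield and explain that whole-larva survival could be much lower.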